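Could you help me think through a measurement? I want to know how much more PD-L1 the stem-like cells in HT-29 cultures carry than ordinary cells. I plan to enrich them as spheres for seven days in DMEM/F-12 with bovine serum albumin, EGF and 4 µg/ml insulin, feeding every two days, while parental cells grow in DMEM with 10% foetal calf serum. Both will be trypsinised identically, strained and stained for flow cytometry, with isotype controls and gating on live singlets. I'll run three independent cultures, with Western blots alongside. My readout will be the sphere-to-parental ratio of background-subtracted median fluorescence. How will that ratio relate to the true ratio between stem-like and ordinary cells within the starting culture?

Identical trypsinisation and staining control the measurement well, but your two populations will have spent a week receiving different signals. EGF and insulin activate MAPK and PI3K/AKT signalling, which can increase PD-L1 expression and its display at the surface. Could the medium itself create your difference? At 4 µg/ml, insulin is roughly 700 nM, far above what 10% serum supplies and enough to engage IGF-1 receptors too. Both supplements are replenished and go only to the spheres, so the effect will not cancel. Replicates and Western blots would simply reproduce it. Incomplete enrichment could dilute a real difference, but you cannot assume that the two errors balance.

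Instead, co-stain the parental culture for PD-L1 and stem-associated markers such as CD133 and CD44, and confirm sphere-forming ability in sorted fractions. Adherent cells given sphere medium with and without each supplement would show how much is induced.

Your planned ratio will probably overstate the true one, and it could exceed one even if stem-like cells originally carried no extra PD-L1.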